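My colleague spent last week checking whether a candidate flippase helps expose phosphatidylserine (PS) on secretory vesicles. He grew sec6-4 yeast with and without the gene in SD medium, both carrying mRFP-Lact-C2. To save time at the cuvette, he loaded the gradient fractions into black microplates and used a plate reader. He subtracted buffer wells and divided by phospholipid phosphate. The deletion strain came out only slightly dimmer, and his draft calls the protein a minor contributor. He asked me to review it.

Blanking on buffer and dividing mutant by parent is routine plate reader practice, but here it understates any loss of PS. Vesicles with no PS still carry probe fluorescence, which buffer wells cannot reveal. After growth in SD, this can be around two-thirds of the parent's signal. That figure rests on thin evidence, so he needs to measure his own. I recommended these steps.

1. Regrow both strains alongside sec6-4 cho1Δ, which makes no PS, carrying the same probe. This is the essential change. Use one medium with 1 mM ethanolamine for all three. Rich medium should lower the background, provided the strains survive the temperature shift in it.
2. Shift to 37 °C for two hours, lyse spheroplasts, clear at 13,000g and pellet at 100,000g. Float the membranes through 15–30% Nycodenz, including 0.1 M NaCl.
3. Confirm that the phospholipid peak coincides with Pma1 and is missing from unshifted cells. Read all strains at one gain, and calculate fluorescence per phospholipid in the peak and adjacent fractions.
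4. For each independent preparation, calculate relative exposure as (deletion − cho1Δ) / (parent − cho1Δ).
5. Report the uncertainty, which subtraction enlarges, and test the deletion against both controls. A match to cho1Δ means no detectable exposed PS, while overlapping controls mean the assay cannot answer.

This could reverse his conclusion. If the background were 0.65 of the parent and the deletion read 0.79, exposure would be 0.14 / 0.35, or only 40% of normal.

His revised draft should state that the calculation assumes equal background among strains and a linear response above it, both unproven. Before attributing any loss to flipping, he should also measure total vesicle PS, since the vesicles might simply receive less of it.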